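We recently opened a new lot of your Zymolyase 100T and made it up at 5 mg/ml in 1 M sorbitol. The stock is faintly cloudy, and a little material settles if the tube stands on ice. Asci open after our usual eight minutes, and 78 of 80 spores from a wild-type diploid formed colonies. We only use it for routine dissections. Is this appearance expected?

Yes, that is expected. Zymolyase 100T does not dissolve completely, so at 5 mg/ml a faint haze and a little sediment are normal. With asci opening in your usual time and 78 of 80 spores growing, the new lot is working well, and you can keep your eight-minute digestion.

For consistent results:

1. Flick or gently invert the tube before pipetting, since the settled material can carry activity.
2. Use it as a suspension, because filtering may remove some enzyme.
3. Freeze small aliquots at -20°C, mixing as you dispense them, and keep the working tube on ice.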